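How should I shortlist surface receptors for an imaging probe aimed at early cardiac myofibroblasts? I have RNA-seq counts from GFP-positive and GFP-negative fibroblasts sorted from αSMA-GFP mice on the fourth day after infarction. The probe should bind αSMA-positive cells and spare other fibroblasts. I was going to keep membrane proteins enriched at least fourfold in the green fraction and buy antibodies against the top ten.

Rebuild the comparison by sorting on αSMA protein before you rank receptors. At this stage the reporter can miss around 80% of myofibroblasts, apparently because it turns on late, even though green cells are mostly true positives.

That undermines your cutoff. If myofibroblasts make up a fraction c of the dark pool, a receptor unique to them and evenly expressed appears enriched only about 1/c-fold. With c near one half, your ideal target looks twofold enriched and gets discarded.

The evidence comes from a single line, so measure c yourself. Co-stain day 4 fibroblasts for GFP and αSMA, with injured nontransgenic, uninjured and fluorescence-minus-one controls. Then c = p(1 − s)/(1 − ps/v), where p is the αSMA-positive fraction, s is the fraction of those showing GFP, and v is the fraction of green cells containing αSMA.

Unless c is below roughly 10% and s and v exceed 90%, sequence fixed, antibody-sorted cells, removing green cells from the negatives. Use RNase inhibitors and fixation-compatible kits, pilot RNA quality, and confirm αSMA and Acta2 depletion in the comparator. A later harvest could lose the early receptors you need.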